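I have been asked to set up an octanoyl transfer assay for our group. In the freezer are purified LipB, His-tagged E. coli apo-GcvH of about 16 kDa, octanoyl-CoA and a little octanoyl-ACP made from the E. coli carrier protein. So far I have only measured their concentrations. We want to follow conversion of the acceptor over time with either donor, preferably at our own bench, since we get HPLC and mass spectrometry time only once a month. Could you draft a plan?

Use 12% SDS-PAGE as the routine readout, and count the lower GcvH band as octanoylated protein. Do not discard this option because the modification weighs just 126 Da. GcvH is small and acidic, so its mobility tracks its mass poorly, and the product runs noticeably ahead of the starting material. Native gels of the same percentage distinguish the two less well.

Begin with the CoA donor. Combine 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, with 200 mM NaCl, and start the reaction at 30 °C with 5 µM LipB. Prepare a second tube without enzyme. Expect each enzyme molecule to turn over roughly once in five minutes, so sample often in the first half hour and finish at two hours. Stop each sample immediately in SDS loading buffer at 1× final and hold it at −20 °C.

Next, establish the separation using apo protein mixed with the endpoint. Change the amount loaded and the running time until two bands stand apart. Run your samples under those conditions, assigning bands from apo and no-enzyme lanes because the ladder is unreliable here.

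For each lane, divide the lower band's intensity by the total of the upper and lower bands, keeping LipB out of the measurement. Only the qualitative shift is established, so check these fractions against mixtures of known composition.

When you switch to octanoyl-ACP, add a donor-only lane. ACP appears near 18 kDa, about double its real mass, and could pass for GcvH. Use native PAGE if you need to distinguish apo, holo and octanoyl ACP.

For your instrument day, quench separate aliquots in 0.1% trifluoroacetic acid. Resolve them on C18 with an acetonitrile gradient and integrate at 220 nm, taking the earlier GcvH peak as apo. Verify the product by intact mass, and use HPLC for kinetic constants.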